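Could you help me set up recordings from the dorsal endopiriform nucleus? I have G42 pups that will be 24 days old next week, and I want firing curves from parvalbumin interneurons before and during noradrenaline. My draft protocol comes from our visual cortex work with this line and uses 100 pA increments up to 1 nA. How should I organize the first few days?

Shrink the steps first. At this age, endopiriform G42 cells are not fast-spiking. Expect around 450 MΩ, spikes about 1 ms wide, strong adaptation and a ceiling near 70 Hz. By ΔV = IR, a single 100 pA increment predicts about 45 mV, enough to skip the bottom of your curve. Start with 10 pA increments.

Spend the first sessions on about five endopiriform and five neocortical GFP cells from the same slices, using your usual steps in neocortex. Compare resistance, spike width and top rate. Should both match the published neocortical figures, keep your draft. Should both miss, investigate technique, age or the line. If only the endopiriform cells differ, as I expect, set the range from your measurements and stain for parvalbumin. G42 probably marks a small, distinct population there.

Whatever the pilot shows, compare density and firing with local PV-Cre cells before generalizing. Since your question concerns parvalbumin interneurons broadly, arrange PV-Cre animals for the main noradrenaline series and verify their labeling by staining.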